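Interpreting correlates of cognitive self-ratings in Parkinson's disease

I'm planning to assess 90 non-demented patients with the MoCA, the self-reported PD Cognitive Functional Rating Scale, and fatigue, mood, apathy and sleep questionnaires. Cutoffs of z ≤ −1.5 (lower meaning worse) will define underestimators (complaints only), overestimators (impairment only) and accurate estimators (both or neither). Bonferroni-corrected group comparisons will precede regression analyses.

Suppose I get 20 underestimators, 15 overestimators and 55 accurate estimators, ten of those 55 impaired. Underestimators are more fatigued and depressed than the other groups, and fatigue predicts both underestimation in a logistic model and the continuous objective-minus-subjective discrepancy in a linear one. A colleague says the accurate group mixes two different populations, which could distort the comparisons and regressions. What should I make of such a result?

You could reasonably conclude that fatigue is associated with patients rating their cognition as worse than their MoCA performance suggests, and that underestimators are also more depressed.

The accurate group is mixed, but 45 of its 55 members are unimpaired. To create your result, the other ten would need unusually little fatigue and depression. Patients with both impairment and complaints are likely to have at least as much, which would narrow the gap with underestimators. More decisively, the linear model uses no groups and still identifies fatigue, so the grouping cannot explain that association. Describe the 45/10 split and report the finding as a cross-sectional association.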